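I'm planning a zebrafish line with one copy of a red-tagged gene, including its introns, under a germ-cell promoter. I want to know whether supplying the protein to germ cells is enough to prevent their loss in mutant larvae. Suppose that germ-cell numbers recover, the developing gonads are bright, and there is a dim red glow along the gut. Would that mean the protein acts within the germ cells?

It would mean that my fusion works. Where it acts would still be open, because I would be trusting the promoter and assuming that the glow is background.

In C. elegans, single-copy genomic rme-2 under the germline mex-5 promoter can give real intestinal signal. I can't assume that fish do the same, but my conclusion makes it worth checking.

I need untagged larvae of the same age and feeding history. I'll image whole animals from both groups with identical settings, in red and a second channel, and compare gut regions away from the gonads. Matching brightness and pattern would let me call the glow autofluorescence. A clear excess in red alone would put the tag in the gut.

In that case I'd first try cDNA with synthetic introns, targeted to the same locus so that position doesn't confuse the comparison. Then I'd repeat the imaging and germ-cell counts. I'll claim action within germ cells when the counts recover in a line without detectable somatic tag.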